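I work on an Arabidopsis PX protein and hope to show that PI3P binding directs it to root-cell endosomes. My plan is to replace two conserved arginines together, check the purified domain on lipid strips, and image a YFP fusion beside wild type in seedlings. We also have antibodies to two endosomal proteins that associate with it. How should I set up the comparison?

Mutate each arginine separately as well. In human TKS5, with MT1-MMP overexpressed, R42A removes strip binding but mostly spares recruitment, whereas R93A largely spares strip binding but removes MT1-MMP association and recruitment. The double mutant conceals that difference.

Whether your domain behaves similarly is unknown, so compare wild type, both singles and the double for strip binding, co-immunoprecipitation with your two partners, and endosomal intensity at similar expression. If any mutant keeps lipid binding but leaves endosomes, look for a lost partner before crediting PI3P.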